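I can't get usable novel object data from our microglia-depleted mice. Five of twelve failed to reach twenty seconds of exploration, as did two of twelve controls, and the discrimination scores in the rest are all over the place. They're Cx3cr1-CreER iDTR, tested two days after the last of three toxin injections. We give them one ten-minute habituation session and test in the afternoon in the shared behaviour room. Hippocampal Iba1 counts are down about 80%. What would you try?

My best bet is sickness, since this model causes a cytokine surge and sometimes motor problems. Limited habituation probably adds noise.

- Check weights and distance travelled in existing videos. Weight loss or sluggishness in depleted mice suggests sickness, while wall hugging in both groups suggests anxiety.
- If they're sick, pilot testing around day seven, checking gait and Iba1 because microglia repopulate quickly. Give Cre-negative iDTR controls both tamoxifen and toxin.
- Handle for five days, habituate for ten minutes on three days, and book the room alone, at about 20 lux.
- Pretest objects for equal appeal, and run trials until twenty seconds of exploration, capped at ten minutes.

If sickness and depletion won't separate, switch to PLX5622 chow at 1,200 ppm for two weeks.

Either method may also deplete peripheral cells, including Cx3cr1-high lung interstitial macrophages, with unknown effects on behaviour. Before attributing a deficit to microglia alone, count these by flow a day after dosing, since they recover quickly.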